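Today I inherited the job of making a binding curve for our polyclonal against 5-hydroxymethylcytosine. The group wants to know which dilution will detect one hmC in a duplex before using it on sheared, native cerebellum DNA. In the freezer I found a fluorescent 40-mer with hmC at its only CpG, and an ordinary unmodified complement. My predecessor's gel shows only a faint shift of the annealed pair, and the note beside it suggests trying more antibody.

Before using up the vial, I should think about that complement. It makes the CpG an hmC/C dyad. An antibody can largely miss this dyad even at high concentration while readily shifting hmC/mC and hmC/hmC, so there may be no single curve for "one hmC". Adding just a methylated control would not tell me, since mC/mC can go unbound even when mC helps across from hmC.

1. I will make five duplexes differing only at the CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. The methylated complement is my most important purchase, because it changes the partner while keeping the hmC count fixed.
2. I will anneal each with the unlabelled strand in excess, since stray labelled strands could pass for duplex binding. The hmC strand alone will be my positive control. Some antibodies bind only single strands.
3. I will combine about 0.75 nM probe, a few micromolar nonspecific competitor duplex, and antibody at 1:100 or 1:200.
4. After a night at 4°C, the reactions will go on a cold native gel.
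5. I will then titrate the antibody and calculate fraction bound = shifted/(shifted + free) for every lane.
6. I will overlay the hmC/mC and hmC/C curves. A gap between them, without appreciable mC/mC binding, means that the partner strand matters.

If that gap appears, a native pull-down would probably undercount hmC/C in cerebellum. It would not isolate one dyad type either, if hmC/hmC also binds. To survey all hmC, I would have the group denature the DNA before immunoprecipitation and include an IgG control, giving up dyad information.

This preference is known only from one polyclonal on short synthetic probes, and its mechanism is unexplained. My curves will have to establish its size for our lot and sequence.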